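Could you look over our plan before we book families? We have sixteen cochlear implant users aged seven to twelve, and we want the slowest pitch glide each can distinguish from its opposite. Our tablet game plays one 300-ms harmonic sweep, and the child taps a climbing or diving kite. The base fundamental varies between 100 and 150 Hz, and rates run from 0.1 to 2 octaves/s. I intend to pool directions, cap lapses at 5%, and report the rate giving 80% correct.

Change the question first. Children will partly choose the climbing kite for high sounds, even steep falls, and varying the base does not stop them.

Play a reference of random direction, then its copy and reversal in random order, 300 ms apart. Ask which of the last two differed. All three should span base to base × 2^(rate × 0.3), so height favors neither answer. Vary levels by only ±3 dB.

Your sweeps are also too shallow, since implanted children's thresholds vary widely around 2.5 octaves/s. Practice at 11 until 16 of 20 are correct, trying 21 at most. Shuffle doubling rates from 0.17 to 11, with ten trials per rate and direction, then bracket each child's transition.

Some children will never reach 80%. Fit trial-weighted Weibull functions of log rate for each target direction, with Gaussian priors of 50 ± 10% for the floor and 0 ± 30% for lapses. Report where d′ = z(P_rising) + z(P_falling) reaches 0.77, with z the inverse normal function. Curves that never cross are unmeasurable.

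These settings rest on limited evidence, so plot each direction's accuracy against base frequency. Opposite slopes mean height still matters.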